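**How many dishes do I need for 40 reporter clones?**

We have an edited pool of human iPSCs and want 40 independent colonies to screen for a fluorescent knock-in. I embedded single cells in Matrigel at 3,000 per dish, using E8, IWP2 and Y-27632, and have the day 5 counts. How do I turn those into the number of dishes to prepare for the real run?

**Best answer**

Change the seeding medium before budgeting from those counts. E8 lacks albumin, and thinly embedded cells die in it even with Y-27632, so your pilot probably overstates how many dishes you need.

Dissolve 100 mg human or bovine serum albumin in 10 mL complete E8 to make 1%, and filter-sterilise. Add Y-27632 to 10 µM and IWP2 to 2 µM. Use this both to suspend the cells and to cover the set gel. Survival should resemble that with 10% CloneR, which you can substitute for the albumin and Y-27632. Remove albumin after 24 hours, retaining IWP2 throughout and Y-27632 for now.

Experience varies between labs, so repeat your pilot in triplicate with Y-27632, albumin, both, and CloneR. Use the day 5 counts from your chosen condition in this formula:

Dishes = 40 / (mean colonies per dish × fraction you can successfully pick and expand).

Round up and allow spares. Also embed a mixture of fluorescent and unlabelled cells, because mosaic colonies would warn you that some apparent clones are aggregates.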